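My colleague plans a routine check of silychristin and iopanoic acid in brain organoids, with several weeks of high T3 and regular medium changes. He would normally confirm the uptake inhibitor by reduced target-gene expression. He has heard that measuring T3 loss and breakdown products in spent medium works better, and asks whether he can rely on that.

Requiring reduced expression misses silychristin, which under these conditions raises target transcripts just as iopanoic acid does. The medium is dependable for these two compounds, as both reduce T3 loss. Assay it 48–72 hours after a full change, against same-line T3-only wells and organoid-free wells, and confirm viability. Then measure 3,3′-T2 and 3′-T1 by LC-MS/MS. T2 forms about 40% of their sum with silychristin and over 90% with iopanoic acid. That split would only suggest a mechanism for a new compound, but he is using the established pair and should switch.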